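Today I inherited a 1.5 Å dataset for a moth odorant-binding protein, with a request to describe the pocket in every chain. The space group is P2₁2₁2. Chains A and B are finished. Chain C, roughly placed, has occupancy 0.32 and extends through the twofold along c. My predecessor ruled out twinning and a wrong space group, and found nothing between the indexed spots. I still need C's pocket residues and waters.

C shares its volume with its symmetry image, so by contouring lower I could easily give it a water belonging to the other pocket. I need an ordered arrangement with the same average: C, its mate and a vacancy in three successive cells.

If tripling a gives clash-free packing under the same operators, I will run REINDEX with (3h, k, l), copy A and B by one and two old a translations, and include C once, with everything fully occupied.

The step I cannot skip is extending the free-R flags to all supercell reflections, unmeasured ones included, while keeping the old assignments. REFMAC5 then supplies calculated terms for the missing reflections, which is what untangles the two pockets.

Each round, I will correct C and one A/B pair, regenerate the duplicates and refine with NCS restraints. With two-thirds of the map terms calculated, a handsome fit proves little, so rotamers and contacts must justify each choice.

For deposition, I will return to the measured cell, drop the duplicates, set C and its waters to 0.33 and refine once against the original data, checking R-free and difference density.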